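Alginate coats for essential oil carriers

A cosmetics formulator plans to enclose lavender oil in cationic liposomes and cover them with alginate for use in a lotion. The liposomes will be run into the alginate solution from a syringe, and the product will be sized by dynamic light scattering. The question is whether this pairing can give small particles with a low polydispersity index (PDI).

A pairing should not be judged on slow addition alone. Cationic liposomes coated with another anionic polymer, Eudragit S100, are smaller and more uniform when introduced rapidly. The benefit is invisible between 5 and 50 µL/s, so even a tenfold change in feed rate can wrongly suggest that rate is unimportant.

Whether alginate behaves likewise is easily checked. Characterize a single uncoated preparation, then coat portions in triplicate at 10 µL/s, at 250 µL/s and with one swift push of the plunger. In every case, add dilute liposomes to excess alginate under vigorous stirring. Prefer the condition whose diameter and PDI rise least above the uncoated values, using zeta potential to verify that the coat is present. Rate can be dismissed only when both fast methods fail to help.

Remaining aggregation calls for more dilute liposomes, followed by alginate concentrations on either side of the original. Scarce polymer causes clumping, but a richer solution is not necessarily better.

The formulator should start from 250 µL/s and assess alginate only once the fast samples have been measured.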